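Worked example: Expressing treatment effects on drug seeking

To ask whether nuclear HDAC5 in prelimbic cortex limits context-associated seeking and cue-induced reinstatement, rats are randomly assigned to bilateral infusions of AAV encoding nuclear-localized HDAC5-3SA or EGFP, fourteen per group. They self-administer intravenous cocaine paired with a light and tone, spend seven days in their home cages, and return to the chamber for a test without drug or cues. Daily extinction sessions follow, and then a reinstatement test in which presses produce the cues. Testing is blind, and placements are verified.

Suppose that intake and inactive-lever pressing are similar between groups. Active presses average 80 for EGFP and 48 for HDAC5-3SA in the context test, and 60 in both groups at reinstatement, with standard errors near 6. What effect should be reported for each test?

The context test measures seeking prompted by the chamber after abstinence. Extinction then lowers that responding, so the reinstatement test can measure how strongly the cues bring it back. Each treatment effect is a difference between group means, with a standard error of about √(6² + 6²), or 8.5 presses, and a 95% margin of roughly 17 presses.

Might extinction recruit other circuits and hide an effect on cue-driven seeking? It does engage additional circuitry, but reinstatement is by definition measured after extinction. Both groups undergo it, and cue-induced reinstatement still depends on prelimbic cortex. The point would matter for a claim about cue seeking without extinction, which is not the question asked here.

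For the context test, report that HDAC5-3SA reduced active pressing by 32 presses, or 40% of the control mean, with a 95% confidence interval of roughly 15 to 49 fewer presses. Similar intake and inactive-lever pressing argue against unequal cocaine exposure or general motor impairment.

For reinstatement, report a difference of zero presses, or 0%, with an interval of roughly 17 fewer to 17 more. This argues against a change larger than about 30% of the control mean, although a smaller one remains possible.

Nuclear HDAC5 in prelimbic cortex therefore reduced context-associated seeking and had no detectable effect on cue-induced reinstatement.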